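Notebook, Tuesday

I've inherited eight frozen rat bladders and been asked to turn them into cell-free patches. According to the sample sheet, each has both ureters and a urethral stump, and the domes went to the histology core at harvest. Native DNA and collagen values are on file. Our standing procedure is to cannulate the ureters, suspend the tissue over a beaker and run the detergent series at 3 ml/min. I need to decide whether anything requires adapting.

The domes are already gone, so each bladder is open at its apex. I would worry if these were intact and could empty only through the urethra, because they would fill, lose matrix and hold on to more DNA. Here, whatever enters by the ureters will fall straight out into the beaker. I have no reason to cut more tissue or alter the rig. I'll thaw them, follow our standing procedure, and do the routine DAPI, DNA and collagen checks against native tissue.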